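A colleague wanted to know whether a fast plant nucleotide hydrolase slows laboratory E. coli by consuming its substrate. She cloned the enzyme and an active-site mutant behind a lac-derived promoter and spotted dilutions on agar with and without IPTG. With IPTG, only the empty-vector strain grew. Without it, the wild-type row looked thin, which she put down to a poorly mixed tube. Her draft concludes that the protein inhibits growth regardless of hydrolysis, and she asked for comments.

The thin row may be the most useful observation in the draft. Lac-derived promoters allow some expression without IPTG, and a little of a fast enzyme can consume a lot of substrate. Induction raises expression so far that even a badly impaired mutant may stop growth. Equal failure on IPTG therefore cannot establish that hydrolysis is irrelevant.

I recommend repeating the work as follows.

1. Transform afresh and keep the cells in selective medium with glucose and no IPTG, to limit selection for suppressors. Record whether wild-type colonies are unusually small or few.
2. Grow several independent transformants per construct, adjust each to an OD600 of 1.0, and prepare fivefold dilutions. These precautions must establish equal loading, because the uninduced plate cannot.
3. Spot 4 µL of wild type, mutant, and vector on both repressing and inducing agar. Label the plates as low and high expression, and incubate until the vector spots are well grown.
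4. Score low expression first, against the vector on that plate. A gap of k dilution steps means roughly a 5^k-fold difference in growth.
5. Base the conclusion on a condition that permits mutant growth while inhibiting the wild type. If the thin row returns, it supports a role for hydrolysis, whatever happens on IPTG.
6. If both constructs grow normally when repressed, turn to the induced plate. Should both fail there, the test is inconclusive and needs intermediate expression. If both fail even when repressed, lower the copy number or promoter strength.
7. Confirm that the mutant protein appears after a short induction. Then assay it for remaining activity, or add a second active-site substitution and look for restored growth on IPTG at comparable protein levels.

The last step matters because this explanation is untested for her enzyme. An abundant foreign protein can also harm bacteria without catalyzing anything.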